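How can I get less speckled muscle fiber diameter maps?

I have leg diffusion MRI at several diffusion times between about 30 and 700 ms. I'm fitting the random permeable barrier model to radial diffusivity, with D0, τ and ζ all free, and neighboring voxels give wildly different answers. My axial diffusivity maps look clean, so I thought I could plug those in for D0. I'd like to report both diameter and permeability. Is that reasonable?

Best answer: Plugging in axial diffusivity (AD) probably sets D0 about 10% too high. The fit then sees too much restriction, and returns smaller diameters and higher permeabilities.

Let the radial data set D0 instead. Average them across a large muscle region per subject, where noise is low enough to free all three parameters. Work out the cohort's ratio of fitted D0 to mean AD beyond 50 ms, and multiply each subject's mean AD by it. Restrict τ to the neighborhood of the regional results. A ratio near 0.9 and τ of 350–750 ms suit healthy legs, but the evidence is limited, so derive your own.

Then match every voxel against 100 random dictionaries, each holding 1,000 curves with ζ from 0.1 to 3 and independent noise at your level. Keep the median of the winners and compute diameter as 2√(D0·τ)/ζ.

Compare your histograms with random parameter draws, which also look realistic, and rerun with D0 moved ±10%. Base comparisons on diameter. Permeability is √(D0/(4τ)), so it largely repeats your own settings.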